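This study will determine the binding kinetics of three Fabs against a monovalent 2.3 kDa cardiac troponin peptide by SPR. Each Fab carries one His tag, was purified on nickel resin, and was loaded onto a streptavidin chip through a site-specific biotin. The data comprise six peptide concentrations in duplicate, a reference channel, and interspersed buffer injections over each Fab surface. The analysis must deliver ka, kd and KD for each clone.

The primary analysis will be double referencing followed by global 1:1 fitting.

That approach requires the surface to behave alike in sample and blank cycles. The requirement can fail when a Fab is held on an anti-His chip by a single tag, because antigen binding can apparently release extra Fab that no blank accounts for. With a light peptide, the loss can produce sagging association and negative tails, which call for separate phase fits with a free dissociation offset. Here, however, the His tag served only for purification. The Fabs are anchored by biotin and streptavidin, so that route of loss is absent and there is no reason to trim curves or add offsets.

The analysis will proceed as follows.

1. We will inspect the reference channel for peptide binding, then subtract it from the active channel.
2. We will subtract the neighboring buffer injections over the same Fab and confirm, as routine quality control, that no downturns or negative tails grow with concentration.
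3. For each clone, we will fit both phases at all concentrations together to dR/dt = ka × C × (Rmax − R) − kd × R. The molar concentration C is zero during dissociation, and ka, kd and Rmax are shared.
4. We will calculate KD = kd/ka.
5. We will examine residuals and agreement between duplicates, and compare Rmax with its theoretical ceiling, which is about 4.6% of the loading response for a 50 kDa Fab.
6. Where rates are too fast to resolve, we will fit plateau responses to Req = Rmax × C/(KD + C) and give only KD.

The report will list any excluded cycles and state that the constants describe biotin-captured Fabs. Any clone destined for use as a full-length antibody will be measured again in that form, since both format and capture method can affect measured affinity.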